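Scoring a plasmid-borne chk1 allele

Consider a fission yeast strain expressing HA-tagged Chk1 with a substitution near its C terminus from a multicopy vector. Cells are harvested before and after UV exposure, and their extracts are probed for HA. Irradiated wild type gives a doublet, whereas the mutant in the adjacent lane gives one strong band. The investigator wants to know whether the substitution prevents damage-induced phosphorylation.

A quick verdict of "unphosphorylated" could mistake a reduced response for an absent one. Little multicopy Chk1 shifts to begin with, so a mutant's upper band can vanish while the wild-type doublet remains. Immunoprecipitate from about 10 mg of each extract and probe parallel blots for phospho-S345 and HA. Reproducible UV-induced phospho-signal, however faint, is positive. Its absence supports "no detectable S345 phosphorylation" only with comparable recovery, a responding wild type, and blank S345A and vector lanes on the phospho-blot. Otherwise, the allele remains unresolved.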